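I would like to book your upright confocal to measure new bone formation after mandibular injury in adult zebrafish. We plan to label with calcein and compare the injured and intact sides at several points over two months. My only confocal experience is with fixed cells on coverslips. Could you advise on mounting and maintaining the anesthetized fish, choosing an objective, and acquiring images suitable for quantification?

I would use a 10x water-dipping objective (about NA 0.3, with at least 3 mm working distance) and image the fish belly up without a coverslip. A 20x dipping lens is better for resolving closely spaced labels. Book a practice session with a euthanized, stained fish first, and check that your animal protocol covers repeated anesthesia.

Induce with buffered tricaine at about 160 mg/L, then seat the fish in a slotted sponge or agarose trough with the jaw level and submerged. Aim for under ten minutes, watching gill movement and returning it to fresh water promptly if breathing stops. Longer sessions need aerated tricaine, around 100 to 120 mg/L at 26 to 28°C, perfused over the gills at roughly 5 mL/min. Keep the tube from displacing the injured jaw, and supervise recovery.

Stain in 0.1 to 0.2% calcein at neutral pH for ten minutes and wash overnight. Because calcein persists, repeated staining won't distinguish old from new bone. Label with 0.01% alizarin red S for about 15 minutes before injury, then calcein before each session, perhaps at weeks 1, 2, 4 and 8. Calcein-only bone then represents cumulative new formation.

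Start with sequential 488 and 561 nm excitation, a pinhole of 1 Airy unit, 1024 by 1024 pixels, at least 12 bits and 4 to 5 µm steps. Set exposure on a bright callus, avoiding saturation, and keep settings fixed. Capture both sides with the symphysis as a landmark. Measure labeled volume or distance between labels, since intensity falls with depth, and include uninjured fish because the opposite side can respond too.

Watch for breeding tubercles on the chin in both sexes, as their dead caps take up calcein and can mimic new bone. One side can shed its caps within a day, particularly after spawning, and not stain again for one to two weeks, so neither the intact side nor a baseline image corrects for them. Start each stack at the skin surface, located with a reflection channel, and use side views to mask these superficial hollow cones before projecting. Confirm the label's location at the endpoint. If the callus becomes too thick to image through, use endpoint micro-CT or undecalcified sections.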